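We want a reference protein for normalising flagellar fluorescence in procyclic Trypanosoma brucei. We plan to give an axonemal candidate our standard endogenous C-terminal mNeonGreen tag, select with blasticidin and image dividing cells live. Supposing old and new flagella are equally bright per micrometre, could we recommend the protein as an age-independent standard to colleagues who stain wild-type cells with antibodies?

Your recommendation would carry a property of an edited gene over to the unedited one. Whenever labelling alters something that helps decide when a protein arrives, the labelled version may reach the right place on a different schedule.

Here the edit adds a tag and also replaces the 3′ untranslated region (UTR), through which trypanosomes often regulate expression. If your candidate normally arrives after assembly, but the fusion enters early, it will look like an ideal standard. Your colleagues would then divide by a reference that is actually scarce in new flagella, inflating their values there.

In T. brucei, C-terminal tagging can erase a late protein's enrichment in the old flagellum while leaving it in the axoneme, possibly through the UTR swap or disturbed protein interactions. The evidence covers only two related proteins, so nobody knows how common this is. Equal brightness would show just that your fusion can enter growing axonemes.

Before recommending it, make a separate N-terminal mNeonGreen line that keeps the native 3′ UTR. In cells with two flagella, divide the background-subtracted intensity per unit length of the new, posterior flagellum by that of the old, and plot this against new flagellum length for each line. Ratios near one in both would support your choice. If only the N-terminal fusion favours the old flagellum, withhold the recommendation until an antibody has been tested on dividing wild-type cells.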